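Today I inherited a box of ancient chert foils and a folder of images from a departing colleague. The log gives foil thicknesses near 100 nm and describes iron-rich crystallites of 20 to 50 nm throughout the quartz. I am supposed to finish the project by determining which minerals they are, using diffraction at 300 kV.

The crystallites are smaller than the foils are thick, so most have quartz above or below them. Even a nanobeam must cross it. Electrons scattered by both lattices will make spots belonging to neither, which means that masking quartz reflections cannot rescue a low-dose pattern.

Fortunately, at this voltage quartz goes glassy more readily than greenalite or siderite, my likeliest candidates. I will use that difference to silence it.

Once I have calibrated and secured any images or valence data, I will take a baseline pattern and keep a moderately spread beam on the full selected area. I will look at the diffraction every so often, and acquire my real data when only crystallite spots and a broad 4 Å ring remain. I have no measured threshold to rely on, so I will sacrifice one grain and log flux times time.

Fresh reflections at 2.97 and 2.53 Å would suggest decomposition to magnetite. A 7.2 Å repeat fits several layer silicates, so a greenalite assignment also requires the superlattice at about 23 Å, sought edge-on.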